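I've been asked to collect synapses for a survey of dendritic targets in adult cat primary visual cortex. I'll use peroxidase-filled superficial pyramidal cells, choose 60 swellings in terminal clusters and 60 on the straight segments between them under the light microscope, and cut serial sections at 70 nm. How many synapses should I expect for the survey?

I'll be choosing these objects from the outside, before knowing their interiors. Different processes can raise the same bulge, so a selection like that usually holds fewer real examples than it promises. Hearing researchers face this ambiguity in FVB/NJ mice, where healthy hair cell tops enlarge with age, for unknown reasons, and look diseased until sectioned.

My misleading bulges will be places where the axon holds mitochondria but no vesicles. If I budget for 120 synapses I'll fall short, and might blame my sectioning for the missing ones.

For these cells, the shortfall is known to lie on the linking segments, where only about half of swellings are synaptic. Using about 1 for clusters and 0.55 for links, I expect nearly 60 cluster synapses and about 33 linking ones. The latter factor is rough, and 0.4 to 0.7 gives 24 to 42. To balance the groups, I'll select about 110 linking swellings, with another 40 marked in reserve.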